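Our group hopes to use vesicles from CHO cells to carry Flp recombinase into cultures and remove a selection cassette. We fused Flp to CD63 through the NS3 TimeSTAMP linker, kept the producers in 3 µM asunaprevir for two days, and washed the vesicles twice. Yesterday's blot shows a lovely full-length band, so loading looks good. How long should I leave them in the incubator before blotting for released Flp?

Make another batch with no asunaprevir, harvesting about 48 hours after transfection. Waiting is unlikely to help, because vesicles loaded under inhibitor remain essentially uncut for days after washing. Uninhibited NS3 appears sluggish enough to let cargo enter anyway.

Use or freeze the new vesicles straight away, and compare free Flp at matched particle numbers, with yesterday's material as your fused control. Flp and CHO cells may differ from the better-known Cre system, so blot an aliquot before and after 24 hours at 37 °C. Should you need more released enzyme, try a DnaB mini-intein bearing C1A and S155D.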